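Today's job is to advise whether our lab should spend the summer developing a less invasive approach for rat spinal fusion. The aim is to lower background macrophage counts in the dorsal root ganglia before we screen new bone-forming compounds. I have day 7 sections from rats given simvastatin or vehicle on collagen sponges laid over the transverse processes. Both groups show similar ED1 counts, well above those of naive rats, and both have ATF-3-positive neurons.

Ordinarily I would take ATF-3 as proof that the operation caused the background and recommend smaller incisions, but that overlooks the sponge in every operated rat. Macrophages clear collagen, and a vehicle-soaked sponge can recruit them to ganglia it probably does not contact. Surgery without a sponge can give equally strong ATF-3 with less accumulation. We could spend months refining the exposure and keep much of our background.

Before advising, I need a pilot with naive rats, rats given our current operation with nothing implanted, and rats given that operation plus a vehicle sponge. I will measure ATF-3 on day 1 and count ED1-positive cells per area in ganglion and spinal nerve on day 7.

Operation-only minus naive estimates what gentler surgery could hope to remove. Sponge minus operation-only estimates what the implant adds. If the first difference dominates, the new approach is worth developing. If the second dominates, I would examine the carrier and vehicle first. The evidence for this effect is narrow, so our own material should decide it.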